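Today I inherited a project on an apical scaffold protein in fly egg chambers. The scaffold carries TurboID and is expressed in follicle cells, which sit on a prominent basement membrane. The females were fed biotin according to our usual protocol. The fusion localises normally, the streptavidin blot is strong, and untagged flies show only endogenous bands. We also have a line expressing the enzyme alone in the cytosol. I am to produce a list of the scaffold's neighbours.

Most people would keep the usual labelling conditions and move on to streptavidin enrichment and mass spectrometry. Is there any reason for me to hesitate?

The basement membrane gives me a moment's pause. With HRP, and presumably APEX2, a minute at 500 µM biotin-phenol can generate enough radicals to label matrix micrometres from the bait, despite clean negative controls. In that case I would cut substrate or reaction time until the biotin image matched the bait.

But our enzyme is TurboID. It is a ligase that activates biotin with ATP and labels lysines, and it makes no radicals. The cause of that matrix labelling is absent, so I have no reason to import a peroxidase dilution series or a collagenase test.

I'll keep the feeding protocol and collect replicate ovaries from the fusion, cytosolic-enzyme and untagged lines in parallel. After the routine expression and staining checks, I'll enrich on streptavidin and submit the samples. Proteins reproducibly enriched over both controls will go on the list as candidate neighbours.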